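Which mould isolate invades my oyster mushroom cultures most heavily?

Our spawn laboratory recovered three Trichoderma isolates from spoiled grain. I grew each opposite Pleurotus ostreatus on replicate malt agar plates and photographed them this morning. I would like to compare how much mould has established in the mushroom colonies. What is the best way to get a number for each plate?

**Best answer**

People usually score the percentage overgrown, but that misses mat thickness and any Trichoderma advancing underneath along the agar. Instead, collect all mycelium inside each mushroom colony's outline, from top to bottom. Weigh it, homogenize it and extract a weighed portion. Count a single-copy target by absolute qPCR, using Trichoderma-specific primers and known standards, and confirm that pure Pleurotus stays negative. Scale up to copies per whole colony and compare log10 totals across plates. Hidden growth varies by host and evidence is limited, so check vertical sections from spare plates.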